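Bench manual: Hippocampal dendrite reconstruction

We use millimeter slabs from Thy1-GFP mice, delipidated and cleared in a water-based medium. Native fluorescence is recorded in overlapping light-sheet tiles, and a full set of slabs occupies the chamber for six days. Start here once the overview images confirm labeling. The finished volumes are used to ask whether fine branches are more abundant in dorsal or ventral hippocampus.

1. Equilibrate the slabs in darkness in medium containing 1% (w/w) EDTP (Quadrol, not EDTA), and recheck its refractive index. This brightens GFP and slows the dimming that hides branches in late tiles. Reducing laser power cannot stop room-temperature fading.
2. Make the 2% agarose and the chamber bath with that same medium so that EDTP stays in the tissue.
3. Minimize exposure, because protection is only partial.
4. Test spare slices against pH-matched controls beforehand, and repeat the opening tile afterward, because the benefit over days is not well quantified.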